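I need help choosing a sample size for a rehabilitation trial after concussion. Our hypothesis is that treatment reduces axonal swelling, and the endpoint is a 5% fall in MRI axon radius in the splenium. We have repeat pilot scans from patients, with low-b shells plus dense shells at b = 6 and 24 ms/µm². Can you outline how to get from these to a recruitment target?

Check what the endpoint measures before powering it. A glial response could change the radius without changing axons, and more participants would not remove that ambiguity.

1. Extract each high shell's spherical mean (SM) and spherical variance (SV), the zeroth- and second-order harmonic norms over the unweighted signal. Pool well-aligned voxels to SNR 100 or better.

2. Form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), fitting axial diffusivity D∥ from b ≤ 6. Each yields r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀) uses your pulse amplitude G, width δ and D₀ ≈ 2.5 µm²/ms.

3. Test their paired difference, which should vanish for a single axonal compartment. If it withstands noise simulations and realistic D∥ values, register both as effective MR radii. Neither guarantees axonal specificity: SV cancels cell bodies, yet glial processes can push both up, SM typically more. That evidence comes from simulation.

4. For 80% power at two-sided 5% significance, recruit about 16s²/Δ² per arm, where s is the standard deviation of individual change and Δ is your target difference.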